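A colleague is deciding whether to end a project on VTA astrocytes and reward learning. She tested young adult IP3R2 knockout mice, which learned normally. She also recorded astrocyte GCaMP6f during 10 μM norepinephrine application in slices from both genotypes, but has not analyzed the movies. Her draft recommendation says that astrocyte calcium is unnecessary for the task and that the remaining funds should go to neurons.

The recommendation assumes that the knockout silenced these cells. In the VTA, most somata may retain a plateau about a third as tall as wild-type oscillations. Support for this is limited, and labs disagree even about wild-type responsiveness, so she should first verify that her controls responded. She should then calculate (F − F0)/F0 against pre-drug fluorescence and compare peak, area and shape during the response's first minute, since responder counts can conceal the difference. Normal learning cannot rule these astrocytes out. Astrocyte-specific receptor knockdown would test their role more directly.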